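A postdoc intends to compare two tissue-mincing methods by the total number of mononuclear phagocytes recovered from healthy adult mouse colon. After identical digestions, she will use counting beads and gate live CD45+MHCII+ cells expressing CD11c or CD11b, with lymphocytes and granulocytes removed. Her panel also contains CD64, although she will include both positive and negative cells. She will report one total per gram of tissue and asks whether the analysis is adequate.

A hasty breakdown of her total into CD64+ macrophages and CD64− dendritic cells (DCs) would mislabel some cells. In healthy mouse colon, the CD64−CD24+CD103−CD11b+ gate contains CD14+CD26− macrophages as well as CD14+CD26+ DCs and conventional DCs. Anyone reporting DC numbers must stain CD14 and CD26 together, because CD64 exclusion retains those macrophages and CD14 exclusion loses those DCs.

She, however, is reporting a single total without assigning lineages. Both CD14+ subsets express MHCII, CD11c and CD11b, and she excludes neither CD14+ nor CD64+ cells. Each cell is therefore counted once, whatever it is called, and further subdivision would leave the sum unchanged.

She should take matching colon regions, weigh the tissue and apply the same gate to both mincing methods. Multiplying gated events by beads added over beads acquired gives the cells in the tube. Dividing by the fraction of the digest stained and by tissue mass gives the yield per gram. The analysis is adequate, and she should proceed with her existing panel.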